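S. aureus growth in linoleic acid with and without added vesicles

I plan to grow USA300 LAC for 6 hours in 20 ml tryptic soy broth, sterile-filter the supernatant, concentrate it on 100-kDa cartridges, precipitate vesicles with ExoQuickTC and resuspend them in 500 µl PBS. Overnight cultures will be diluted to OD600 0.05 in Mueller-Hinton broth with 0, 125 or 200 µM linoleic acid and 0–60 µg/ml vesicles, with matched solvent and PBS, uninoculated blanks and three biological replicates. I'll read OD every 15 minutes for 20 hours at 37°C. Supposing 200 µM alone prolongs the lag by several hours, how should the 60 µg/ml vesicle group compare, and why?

Linoleic acid delays growth by partitioning into the bacterial membrane and disrupting it, so the length of the lag depends on how much is free to reach the cells. Vesicles offer a competing hydrophobic surface. At 200 µM, linoleic acid amounts to about 56 µg/ml, so 60 µg/ml of vesicles is a comparable mass and could plausibly take up a substantial share. At a starting OD of 0.05, it should also represent much more membrane than the inoculum itself. The vesicles need not remove all the fatty acid, because growth inhibition tends to fall steeply with concentration.

One might wonder whether tryptic soy broth carried through the preparation could supply the protection instead. That broth is mostly small peptides, sugar and salts, which pass through a 100-kDa membrane without being concentrated, and most of the remaining liquid is discarded after precipitation. If a few tens of microlitres stay with the pellet, resuspension in 500 µl and dilution into the assay would leave roughly 1% of broth strength or less. Every well already contains full-strength Mueller-Hinton broth, itself rich in protein hydrolysate and starch, so this trace would add very little binding capacity or nutrition. It is not a credible way to remove hours of lag.

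The 60 µg/ml group should therefore start growing clearly earlier than cultures given 200 µM linoleic acid alone, with its curve shifted towards the control without fatty acid, because the vesicles sequester linoleic acid and lower the dose reaching the cells. Expect protection to increase with vesicle dose and to be more nearly complete at 125 µM, while some delay may remain at 200 µM.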